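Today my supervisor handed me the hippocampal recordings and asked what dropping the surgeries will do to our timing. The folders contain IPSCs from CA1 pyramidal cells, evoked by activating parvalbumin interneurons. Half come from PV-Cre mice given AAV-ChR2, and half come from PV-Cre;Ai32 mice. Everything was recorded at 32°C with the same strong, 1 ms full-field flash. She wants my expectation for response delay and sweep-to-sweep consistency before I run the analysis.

My answer will be that the Ai32 currents may start later but should be about as consistent. Weaker expression would lengthen the climb to spike threshold. With this much light, though, the climb should take nearly the same time on each flash. Adding a constant to a set of latencies leaves their standard deviation unchanged, so guessing that jitter doubles would confuse the mean with the spread.

I'll find the onset in each raw sweep, timed from the start of the flash, and look for drift over the recording. Each cell then gives me two numbers, its mean latency and the standard deviation of its latencies. Each measure gets its own Mann–Whitney comparison and confidence interval, and I won't merge latencies across the two kinds of mice.

I should tell her that this expectation is borrowed from a different pathway and could fail with dim light or few inputs. If the Ai32 cells show failures or scattered onsets, I'll record a light-power series before blaming the mouse line.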